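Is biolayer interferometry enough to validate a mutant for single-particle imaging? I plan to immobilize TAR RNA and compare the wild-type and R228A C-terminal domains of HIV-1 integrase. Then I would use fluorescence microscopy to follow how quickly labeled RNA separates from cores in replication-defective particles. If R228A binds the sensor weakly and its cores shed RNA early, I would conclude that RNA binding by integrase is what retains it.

Your sensor signal comes only from binding to the ligand you immobilized, whereas the movies reflect everything R228A changes. That includes binding to the host protein INI1, which R228A loses both as an isolated domain and at full length in cells. Its virions are malformed and contain no detectable INI1.

TAR and INI1 need overlapping portions of the domain, and even K264A/K266A and R269A/K273A reduce the two interactions comparably in domain assays. Such paired losses could reflect contacts shared by RNA and INI1, or they could stem from misfolding.

Screen any replacement mutant by INI1 pull-down. Do three replicates below saturation, with equal amounts of the full-length candidate, wild type, W235F (which binds) and W235E (which doesn't). Don't swap in LEDGF, which binds W235E perfectly well. If a candidate loses RNA binding yet pulls down like wild type while W235E fails, check its particles for INI1 by immunoblot.

Unless you turn up such a mutant or have independent evidence, go ahead with R228A and present the movies as a test of whether this region is needed for RNA retention.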